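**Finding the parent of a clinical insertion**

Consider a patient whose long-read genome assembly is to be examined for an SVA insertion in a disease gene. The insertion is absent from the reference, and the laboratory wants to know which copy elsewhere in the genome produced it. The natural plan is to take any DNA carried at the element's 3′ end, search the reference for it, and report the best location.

A simple search can fail in two ways. Polymorphic SVAs in human assemblies carry transductions as small as 9 bp, too short to place by a genome-wide search. Longer segments can match several loci, and the best score need not mark the origin. Requiring 30 bp and a unique hit discards both kinds of clue.

Begin by aligning the insertion, with 500 bp of flank at each end, to its subfamily consensus. Examine the region inside its target-site duplications (TSDs) and keep any extra 3′ sequence other than poly(A).

If the segment is long, map it whole and in parts, because it may combine loci. Filter hits by percent identity. A hit followed by poly(A), or sitting with an SVA between one pair of TSDs, is itself a copy and is ruled out as the origin, although it may be the immediate parent. Favour hits also found at the corresponding chimpanzee locus. If several remain, the origin is ambiguous.

Search for the parent in GRCh38, T2T-CHM13 and the patient's other insertions, beside the origin when one is available. Finding a candidate's TSD within the segment confirms it.

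If the segment is short, select candidates by similarity of the SVA body alone, then align the segment to them and their flanks. A TSD match most likely reflects copying, though at the very shortest lengths a mutated tail could mimic it. One insertion cannot supply a match rate, so use other assembled insertions to compare segments under 30 bp with the sequence after their candidates' tails and after equally many unrelated tails. Trust only lengths with a clear excess of candidate matches.

About one transduction carrier in six yields no source. Name a parent when the evidence passes these steps, and otherwise report it as unresolved, listing any candidates.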